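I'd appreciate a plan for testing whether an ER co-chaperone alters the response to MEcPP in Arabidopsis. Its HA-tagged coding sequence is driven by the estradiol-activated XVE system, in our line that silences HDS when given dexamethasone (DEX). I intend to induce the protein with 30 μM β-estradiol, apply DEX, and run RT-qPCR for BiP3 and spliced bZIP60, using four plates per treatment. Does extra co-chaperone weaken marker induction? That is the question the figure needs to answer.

The usual design compares the inducible line with and without estradiol, and here it would credit your co-chaperone with something the inducer does. Estradiol pretreatment reduces MEcPP-triggered induction of both markers, even in the parent that has neither XVE nor your transgene. You therefore need that parent, stressed and given both pretreatments, in the first experiment.

1. Sow four groups together: parent with DMSO, parent with estradiol, co-chaperone line with DMSO, and co-chaperone line with estradiol. Treat each plate as one biological replicate. Add groups without DEX if the figure must also show that DEX induces the markers.
2. Nine days after germination, spray 30 μM estradiol or matched DMSO. Avoid germinating on estradiol, which stunts even the parent. The late spray leaves morphology largely normal, although it still suppresses the markers.
3. Apply 15 μM DEX to all four groups on day 11, and harvest on day 14. Expect new leaves to yellow.
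4. Confirm HA-protein induction, HDS loss and MEcPP accumulation. These checks look normal despite the suppression, so they cannot replace the parent.
5. For each marker and plate, calculate y = Ct(reference) − Ct(marker). Call the group means y1 to y4, in the order above.
6. Report y2 − y1 as estradiol's own effect and (y4 − y3) − (y2 − y1) as the construct's effect. Both are in log2 units, and the subtraction assumes estradiol itself acts equally in the two lines on that scale.
7. Fit a two-way ANOVA to the replicate values, and report the genotype × estradiol interaction with its confidence interval.

If both lines drop similarly, report no evidence that the co-chaperone changes the response. If the interval lies below zero, conclude that activating the construct weakens it, and use an empty-vector line to separate the co-chaperone's contribution from that of XVE.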